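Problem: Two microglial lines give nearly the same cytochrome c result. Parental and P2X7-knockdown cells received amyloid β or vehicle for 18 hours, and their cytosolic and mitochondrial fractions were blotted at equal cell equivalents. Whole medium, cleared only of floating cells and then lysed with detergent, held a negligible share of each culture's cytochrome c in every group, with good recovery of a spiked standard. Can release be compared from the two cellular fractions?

These signals arise as cytochrome c moves from the mitochondria, M, into the cytosol, C. The cytosolic share tracks release as long as the released protein stays in the cell. During long treatments, microglia can apparently export it in microvesicles, with loading that depends on P2X7. That can hide a difference between lines, and it calls for comparing mitochondrial loss against each line's untreated control.

Here, the medium has already been assayed. It still contained any shed vesicles, detergent exposed their contents, and cytochrome c was negligible in every group. Export therefore does not explain the similar readings, and the usual calculation is adequate.

Calculate C/(C + M) for each sample, using bands within the linear range of detection. Subtract the matching vehicle value from each treated value. Then take the difference between the lines within each independent experiment, and report its mean with a confidence interval. If that interval is narrow and includes zero, conclude that the lines show similar release under these conditions.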